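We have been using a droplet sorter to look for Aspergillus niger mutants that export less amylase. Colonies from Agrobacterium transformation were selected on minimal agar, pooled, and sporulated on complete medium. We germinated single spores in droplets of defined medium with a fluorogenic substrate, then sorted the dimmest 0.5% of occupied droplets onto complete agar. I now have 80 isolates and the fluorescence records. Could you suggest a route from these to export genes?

First find out whether they can grow alone in the droplet medium. On the selection plate, bacteria and untransformed mycelium may have fed nutritionally deficient mutants, although this explanation is not established. Sealed in a droplet, such a spore would stall, stay dim, and revive on your recovery agar.

Their expected share of isolates is their library frequency multiplied by their chance of being sorted, divided by the sorted fraction. If one spore in a thousand were deficient and nearly all were sorted, they would fill a fifth of your gate.

Repurify each isolate from one spore on complete agar and exclude bacteria. Spot equal numbers of washed spores, well separated, on complete, drug-free minimal and solidified droplet media. Compare them with the parent after a week. Where only complete medium supports good growth, test amino acid, vitamin and nucleobase pools, then individual components. Rerun those isolates in supplemented droplets, imaging hyphal growth alongside fluorescence. If both return, classify the defect as nutritional. Map the dim isolates that grow normally first, and verify their genes by complementation.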